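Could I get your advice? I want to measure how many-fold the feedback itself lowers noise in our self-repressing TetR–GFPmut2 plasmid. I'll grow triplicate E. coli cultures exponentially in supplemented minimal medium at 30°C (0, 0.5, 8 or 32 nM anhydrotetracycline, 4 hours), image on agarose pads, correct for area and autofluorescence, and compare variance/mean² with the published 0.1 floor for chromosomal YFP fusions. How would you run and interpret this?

Let's start with the ratio we want: noise without feedback divided by noise with feedback, at the same mean expression. Our cultures give us the denominator, so can the published 0.1 serve as the numerator?

That floor reflects extrinsic variation in other strains, with chromosomal genes, another fluorophore and another imaging pipeline. Our plasmid adds copy-number variation, which feedback should buffer, so its unregulated noise could be well above 0.1. It could also be lower under our conditions. Suppose we measure 0.05. We'd claim twofold suppression, but the truth would be sixfold if the unregulated plasmid gave 0.3, and nothing if it gave 0.05. That uncertainty is as large as the effect we want.

Could 32 nM anhydrotetracycline supply the missing reference? Only if it fully releases repression, and the cells make more TetR as we induce, which soaks up inducer. Even at saturation, mean expression and burden change along with feedback. At zero inducer, meanwhile, dim cells make the result sensitive to autofluorescence correction. The titration shows how noise varies with induction, but cannot isolate feedback.

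So the planned comparison won't give us a fold reduction, and we need a matched construct with the loop broken. We'd keep the backbone, host and fusion, but use a DNA-binding-defective TetR or mutated operators, with a few weaker promoter variants to span the same means. We'd grow these alongside your four doses, keep cultures exponential and shielded from light, confirm that expression has settled by four hours, and image identically with a nonfluorescent control. Then we'd plot variance/mean² against mean and divide the control's noise by the circuit's at matched means. That ratio is our estimate of suppression at each dose, with 0.1 serving only as context.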